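If bacteria release more hydrogen sulfide when a sulfide-making enzyme is inhibited, a hasty reader might decide that the enzyme normally removes the gas. More probably the inhibitor, aminooxyacetate, also stops related enzymes that consume sulfide, while other producers carry on.

Honey invites a similar mistake. Catalase destroys peroxide, so whatever antibacterial activity it removes is credited to honey's peroxide. Yet it can also weaken another antibacterial ingredient, methylglyoxal, by an uncertain route, making peroxide's share look too large.

In both, one treatment reaches two contributors to a single measurement.

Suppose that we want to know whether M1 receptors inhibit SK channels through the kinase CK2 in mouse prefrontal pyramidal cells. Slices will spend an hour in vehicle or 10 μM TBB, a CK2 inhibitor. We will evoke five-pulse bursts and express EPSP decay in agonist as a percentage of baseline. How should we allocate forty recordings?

Decay also has several contributors, and replication can't separate two that one drug alters together.

| Part | Bacteria | Honey | Slice |
|---|---|---|---|
| Treatment | Aminooxyacetate | Catalase | TBB |
| Intended process | Sulfide production | Peroxide action | SK regulation |
| Second process | Probably consumption | Methylglyoxal action | Possibly NMDA currents |
| Error | Reversed sign | Inflated share | CK2 falsely implicated |

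In rat hippocampus, CK2 inhibitors can prolong EPSPs even with SK blocked. An M1 agonist may then add little in TBB despite still inhibiting SK current, and percentages of baseline conceal why. Findings vary between labs, and in cortex this is only a suspicion.

Spend about eight recordings checking it, by washing TBB on for 20–30 minutes with or without prior apamin, the SK blocker. Slowing in apamin would make an apparent block inconclusive.

Divide the rest among vehicle, TBB, a second CK2 inhibitor (10 μM TMCB) and a PKC inhibitor (200 nM Go6976). In these, measure voltage-clamped tail current at baseline, in agonist and in 100 nM apamin. Compare the fraction of apamin-sensitive current surviving the agonist, which should approach 1 when a required kinase is blocked.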